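"No hormone in the medium, so no enzyme in the tissue" is a tempting misreading of young brain organoids. Their extracts convert thyroid hormone T4 to T3 even when live cultures release none that can be detected. Possibly the cells keep the product, or a second enzyme removes it.

"No endotoxin signal, so no immune stimulant" fails as well. Protein from engineered bacteria can leave the endotoxin receptor quiet and still activate human immune cells, probably because lipoproteins contaminate it. The mechanisms differ, but each assay sees activity only if it emerges through one particular channel.

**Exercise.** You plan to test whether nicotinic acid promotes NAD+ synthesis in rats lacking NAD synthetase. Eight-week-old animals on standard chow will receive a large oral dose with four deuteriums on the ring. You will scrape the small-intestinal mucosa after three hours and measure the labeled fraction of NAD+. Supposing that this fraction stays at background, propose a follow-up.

**Solution.** The channel here is transfer of the ring, equivalent to release into medium or signaling through one receptor. Synthesis by any route that drops the ring is invisible, so the rats could be wrongly classed as unresponsive. Disrupting the tissue and protecting the labeled product, which solves the organoid problem, would not help. As with the immune test, the readout must be broadened.

Mice with this defect can turn a labeled dose into a rise in unlabeled intestinal NAD+. BST1 probably substitutes endogenous nicotinamide for the labeled base of nicotinic acid riboside, opening a path around the synthetase. This is grounds to suspect the same in rats, but it needs checking.

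Run vehicle and dosed knockouts, ideally alongside wild types. Replace fractions with absolute M+0 through M+4 per tissue mass, and test for increases in total and unlabeled NAD+. Measure both ribosides in those extracts: if rats use exchange, labeled nicotinic acid riboside and unlabeled nicotinamide riboside should rise as well.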